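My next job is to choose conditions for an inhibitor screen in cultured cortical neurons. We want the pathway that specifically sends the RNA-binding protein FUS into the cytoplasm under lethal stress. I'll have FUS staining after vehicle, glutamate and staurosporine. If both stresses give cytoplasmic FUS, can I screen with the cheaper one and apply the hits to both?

That would assume selective release and a common route, and FUS staining shows neither. A nuclear receptor can exit without its paralog in one death setting and with it in another. Whether FUS does likewise needs checking before I spend a screen on it.

I'll stain a relative, such as EWSR1, confirm that it's nuclear in vehicle, and image both proteins under each stress before rupture, keeping neuron batch, labeling and times the same. I'll screen under a stress that moves FUS while its relative stays put, then test the hits separately under the other.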